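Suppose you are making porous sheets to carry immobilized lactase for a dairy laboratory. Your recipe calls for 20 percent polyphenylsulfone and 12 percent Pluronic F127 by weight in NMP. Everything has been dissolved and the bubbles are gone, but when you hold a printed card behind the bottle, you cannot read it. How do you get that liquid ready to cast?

Most of you would reach for the hotplate. But heating favours separation here, and this mixture has two phases from 20 °C until the solvent boils. Go colder. With all heating finished, seal the bottle and chill it to about minus 16 °C. The time required is uncertain, so try overnight, and longer if needed. Let it come back to room temperature by itself, check that it is clear and smooth, and cast promptly. You are relying on how slowly it separates again, so do not warm it.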